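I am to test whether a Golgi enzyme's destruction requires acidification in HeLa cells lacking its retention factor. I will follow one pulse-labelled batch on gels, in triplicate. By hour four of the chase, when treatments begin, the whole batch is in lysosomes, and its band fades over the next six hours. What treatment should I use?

Bafilomycin comes to mind, though a drug acting at two steps can confuse them. Valinomycin, meant to speed an enzyme by collapsing a membrane voltage, can also inhibit it and hide the gain. Bafilomycin neutralises the Golgi as well as lysosomes, and long treatment can preserve a poorly retained enzyme in the Golgi, apparently by preventing exit. Failed delivery then passes for failed digestion.

But that requires labelled protein still awaiting delivery. Mine will all have arrived before dosing, and anything stranded upstream will be unlabelled. I will add 100 nM bafilomycin or vehicle at hour four and compare how fast the band fades.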